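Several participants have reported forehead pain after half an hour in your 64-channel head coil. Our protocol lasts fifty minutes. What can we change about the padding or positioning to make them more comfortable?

Try a thinner pad under the head first. The 64-channel coil is tight, and thick padding lifts the forehead against the top half. Slide the participant fully in, adjust the chin tilt, and check for about a finger's width of forehead clearance with the coil closed.

Stabilize from the sides with foam or inflatable pads, and avoid wedging anything over the brow. Swap headphones for in-ear phones with adequate hearing protection, undo ponytails, and add a knee bolster. Ask about pressure before starting and again at twenty minutes, since light contact becomes painful with time.

For heads that still touch, use a roomier coil, such as the 20-channel, and record the change. If anyone describes heat or burning, or has lasting redness, stop and have the MR physicist check the coil.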